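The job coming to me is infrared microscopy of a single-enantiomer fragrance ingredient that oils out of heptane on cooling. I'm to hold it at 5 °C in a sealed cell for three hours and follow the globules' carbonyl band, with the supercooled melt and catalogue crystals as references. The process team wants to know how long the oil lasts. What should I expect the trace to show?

Solvent interference would be most people's first thought, but heptane has no carbonyl group. What bothers me is that a lone frequency will decide what the material is. If two states happen to agree on that number, I'll see one, and assume it's the one I started with. Assays of the protein LC3B have this weakness: a soluble intermediate can travel with the lipid-attached product on a gel and be counted as product.

My trace should move if the catalogue form grows and its band is distinct. It might stay flat if a different crystal grows, in which case I'd report too long a life for the oil. I know of this overlap in a drug's Raman spectrum, so for this compound in the infrared it's only a possibility.

Even so, a melt-like band cannot rule out crystals that I've never measured, and a globule may stay round after crystallizing. I'll view the cell between crossed polarizers every ten minutes, rotating it and checking globule interiors, surrounding liquid and windows separately. It must stay cold and sealed, since warming or drying could change the phase. I'll save whole spectra and take doubtful material to cold, wet diffraction. The lifetime I report will cover only the period with no detectable order and a match to the melt throughout.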